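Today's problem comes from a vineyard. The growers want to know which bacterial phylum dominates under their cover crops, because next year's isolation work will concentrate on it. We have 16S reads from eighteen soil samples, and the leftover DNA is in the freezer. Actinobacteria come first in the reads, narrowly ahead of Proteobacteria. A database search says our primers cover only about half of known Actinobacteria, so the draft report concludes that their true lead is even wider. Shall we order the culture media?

Not yet, because that lead might not exist. Coverage counts database entries, whereas reads come from a competition in your tube. A group's read share is its starting share times its fold amplification, divided by the sum of those products over all groups. Anything that amplifies better than average gains. Our Actinobacteria could gain if annealing is forgiving, their rivals match worse, or the vineyard's lineages happen to match well.

So thaw that same DNA. Run qPCR for both contenders, the other abundant groups and total bacteria, with plasmid standards and checks of efficiency and melting curves. Divide group copies by total copies, then divide read share by that fraction. A ratio above one, beyond replicate scatter, suggests inflation, and a ratio below one suggests loss. Look for both.

Also score the primers by plain mismatch counts and by weighted scores. Plain counts may follow the reads better, although the evidence is slim, so compare each with your ratios.

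If qPCR reverses the ranking, confirm it by shotgun sequencing, since qPCR has primers too. Then order your media.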